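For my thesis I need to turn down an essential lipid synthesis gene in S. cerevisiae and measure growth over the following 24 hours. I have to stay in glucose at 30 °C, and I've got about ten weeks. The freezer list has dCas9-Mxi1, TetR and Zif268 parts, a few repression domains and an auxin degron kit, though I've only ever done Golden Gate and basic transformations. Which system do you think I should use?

I'd use the auxin degron. It works in glucose at 30 °C, keeps the native promoter and usually depletes protein within an hour, whereas repression leaves existing enzyme to dilute out.

1. In week one, check that the C terminus faces the cytosol or nucleus and carries no targeting signal, since many lipid enzymes sit in membranes. Otherwise, consider the N terminus.
2. In weeks two to four, integrate OsTIR1 and tag the gene in a haploid, using a PCR cassette with 40 to 50 bases of homology and an epitope. This needs only your usual transformation. Confirm both junctions.
3. In weeks five and six, check that untreated growth is normal, then blot at 0, 30, 60 and 120 minutes after adding 500 µM IAA. If your kit has OsTIR1(F74G), use 1 µM 5-Ph-IAA instead.
4. In weeks seven and eight, follow three clones from OD 0.05, with solvent and auxin-treated untagged controls. Dilute to keep them in log phase.

Use synthetic medium, as YPD can supply lipids and inositol, and shield the auxin from light. Growth may take several hours to slow while existing lipid runs down.

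Clone three promoter guides for dCas9-Mxi1 by Golden Gate in parallel, with tetracycline-inducible guide expression. That is your fallback if the tag is inaccessible or harms the enzyme. Skip Zif268, since fusing it to a corepressor such as Tup1 can itself stall growth, probably by silencing other genes.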